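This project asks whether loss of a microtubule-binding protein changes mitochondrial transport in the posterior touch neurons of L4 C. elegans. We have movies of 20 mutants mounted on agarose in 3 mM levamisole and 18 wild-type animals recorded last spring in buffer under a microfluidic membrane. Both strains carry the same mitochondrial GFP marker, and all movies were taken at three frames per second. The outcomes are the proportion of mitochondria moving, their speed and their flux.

The existing movies cannot establish a genotype effect, because only the mutants received levamisole. At 3 mM, the drug roughly doubles the moving fraction in these neurons, even inside a device, while lowering anterograde speed by about a quarter. A mutant with normal transport could therefore appear to have more numerous but slower moving mitochondria.

1. We will record both genotypes afresh, without drug, in the same device at the same pressure. This will be the primary comparison. Any additional levamisole experiments will use matched doses and exposure times and will never be pooled with untreated recordings.

2. We will calibrate with wild-type L4 animals under device alone, drug alone and both, keeping device pressure constant and starting with about 15 per group. If the combined group resembles drug alone, we will attribute the shift to levamisole. If it resembles device alone, we will investigate the mounting.

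3. Axonal region and movie length will be fixed. Movement will mean at least 0.6 μm over five frames. In every group, we will verify that stationary jitter stays below this threshold and that small, faint moving mitochondria are equally detectable.

4. For each animal, moving fraction will be the number moving divided by the total. Flux per hour per 100 μm will be 100 × number moving / (hours recorded × micrometers observed). Flux and speed will be split by direction, and each outcome will be reported separately, since they can shift in opposite directions.

5. Per-animal fractions will be compared by analysis of variance with corrected pairwise tests. Flux is noisier, so its sample size will come from pilot variance.

Evidence for the expected drug effect is limited to one neuron type, stage and dose, and its mechanism is unknown, which is why we include our own calibration. Our conclusions will apply to restrained animals, which may differ from freely moving ones.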